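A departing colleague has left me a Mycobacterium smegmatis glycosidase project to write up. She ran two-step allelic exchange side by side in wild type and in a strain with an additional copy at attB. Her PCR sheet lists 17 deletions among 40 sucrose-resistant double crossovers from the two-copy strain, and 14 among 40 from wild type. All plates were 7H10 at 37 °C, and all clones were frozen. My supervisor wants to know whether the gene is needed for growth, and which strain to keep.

A merodiploid in the records makes me check what the conclusion rests on. Trouble comes when deletions appear only with the extra copy present. Then the missing mutants might be unable to grow, or might just have been lost during recombination, competition or sucrose selection, and one has to exchange the integrated copy for an empty vector to find out.

Here, fourteen deletions came straight from wild type. Those cells went through the whole procedure and formed colonies with no added copy. There is no failure of recovery to explain, and exchanging vectors would only give me a mutant I already have. I can treat this as a routine knockout.

1. I'll revive three deletion clones from the wild-type background, from separate single crossovers if available, and streak them to single colonies so that I am working with pure strains.

2. I'll check that they have lost the delivery vector's resistance marker, as resolved double crossovers should.

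3. I'll repeat the PCR with primers outside the homology arms, add a primer pair inside the gene, and run a Southern blot. This is the normal confirmation that the locus is right and no intact copy survives elsewhere.

4. I'll compare them with the parent for colony size on 7H10 and for growth in broth at 37 °C, using independent cultures started at the same density. A dispensable gene can still affect growth rate.

5. If there is a defect, I'll integrate the gene at attB and see whether growth is restored, with an empty-vector transformant for comparison.

6. I'll deposit a verified unmarked deletion as the working strain, together with its parent.

Provided the genotypes hold, the report will give both sets of counts and state that the glycosidase is dispensable for growth on 7H10 at 37 °C. I won't extend that to media we haven't tried. The two-copy strain needs no further work for this question.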